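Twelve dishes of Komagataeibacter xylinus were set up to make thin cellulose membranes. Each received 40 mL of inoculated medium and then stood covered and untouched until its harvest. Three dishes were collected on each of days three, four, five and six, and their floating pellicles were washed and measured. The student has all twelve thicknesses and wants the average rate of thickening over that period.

Cellulose accumulates at the air surface, so thickness equals an earlier thickness plus the growth since then. This stops describing one piece when added medium submerges a floating pellicle and a separate sheet develops above, which is why top-fed cultures need a mesh anchor. These dishes received nothing after filling, so the ordinary calculation applies without mesh. For a roughly steady rate r, thickness on day t is h(t) = h(3) + r(t − 3). Regress the twelve readings on day and report the slope with its confidence interval, checking the residuals for slowing growth.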